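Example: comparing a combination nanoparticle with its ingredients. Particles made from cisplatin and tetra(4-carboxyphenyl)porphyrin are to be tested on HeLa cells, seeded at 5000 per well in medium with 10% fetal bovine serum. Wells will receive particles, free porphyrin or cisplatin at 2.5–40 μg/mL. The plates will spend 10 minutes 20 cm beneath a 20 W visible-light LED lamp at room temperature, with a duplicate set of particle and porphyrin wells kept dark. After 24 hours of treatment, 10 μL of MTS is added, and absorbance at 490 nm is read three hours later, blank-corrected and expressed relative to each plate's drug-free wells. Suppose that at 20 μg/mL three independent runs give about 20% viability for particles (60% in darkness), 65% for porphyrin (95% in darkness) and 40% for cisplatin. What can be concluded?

Cisplatin has no dark control, so could the lamp have changed its toxicity? It barely absorbs visible light, and ten minutes under this LED should cause little heating. Any general effect of illumination is shared by the drug-free wells used for normalisation, so 40% is a fair comparator.

Light lowers viability from 60% to 20% with particles and from 95% to 65% with porphyrin, leaving about one third and two thirds of the respective dark values. The particles' dark toxicity is consistent with their platinum content.

At 20 μg/mL, the illuminated particles reduce HeLa viability more than either ingredient at the same mass concentration, combining light-independent toxicity with a substantial photodynamic effect.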